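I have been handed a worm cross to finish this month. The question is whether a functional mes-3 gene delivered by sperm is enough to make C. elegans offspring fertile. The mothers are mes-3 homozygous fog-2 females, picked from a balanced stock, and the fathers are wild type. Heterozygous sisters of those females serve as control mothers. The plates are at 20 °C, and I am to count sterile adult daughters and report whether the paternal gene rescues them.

Seeing fog-2 beside mes-3 makes me stop and check which parent is missing what. If I were testing sperm that lack H3K27me3, I would distrust these females. That sterility reportedly needs mes-3/+; fem-2(ts) mothers, so I would feminize those at 24 °C and rear their broods at 15 °C before believing a fertile result.

But my fathers are wild type, and their sperm carry the mark normally. What these embryos lack is maternal MES-3. That is ordinary maternal-effect sterility, which appears without any help from fem-2. Here fog-2 just ensures that every daughter came from a mating, and I have no reason to rebuild the strain or change incubators.

I will carry on at 20 °C. I will let the daughters reach adulthood, score them for embryos in the uterus, and compare heterozygous daughters of the two kinds of mother across independent crosses. If the daughters of homozygous mothers are sterile while the controls are fertile, I will report that a paternal copy does not replace the maternal supply under these conditions.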